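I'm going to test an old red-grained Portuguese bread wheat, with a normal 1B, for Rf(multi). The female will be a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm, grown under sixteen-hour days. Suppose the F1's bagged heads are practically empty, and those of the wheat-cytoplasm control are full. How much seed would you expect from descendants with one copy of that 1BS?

Your only guide would be one gene's showing in one hybrid. An unchanged copy number makes it tempting to predict an unchanged trait, but the rest of the genome gets reshuffled, and the original failure was never traced to that gene. Your control only implicates the cytoplasm, so predicting more empty heads could cost you a good restorer.

My best estimate for the first backcross is about 2 seeds per spikelet, the usual single-dose level. That comes from limited experience with this system, and the recovery has no established explanation.

So don't call the allele weak or absent from the F1. Pollinate it with the 1RS.1BL maintainer, find the 1B + 1RS.1BL offspring by banding or markers, and bag them beside a known single-dose restorer. Similar seed set means a functional allele. Should the heads stay empty, backcross again and try a second tester before deciding.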